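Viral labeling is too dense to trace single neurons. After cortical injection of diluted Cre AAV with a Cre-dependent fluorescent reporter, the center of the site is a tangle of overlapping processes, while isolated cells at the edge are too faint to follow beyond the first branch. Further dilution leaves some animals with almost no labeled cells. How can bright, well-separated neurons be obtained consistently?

Control sparseness and brightness separately, by keeping Cre very dilute and the reporter concentrated, and spread both over more tissue. Your pattern most likely reflects the gradient around a small injection: many central cells receive Cre, while peripheral cells get too few reporter copies to fill their processes.

Keep the reporter at about 5 × 10^12 vg/mL and compare final Cre titers of roughly 10^8, 3 × 10^8 and 10^9 vg/mL, adjusting around your previous results. Deliver 300 to 500 nL at about 50 nL per minute, with two or three sites at least 1 mm apart so each animal offers several chances. Allow three to four weeks, then immunostain for the reporter. Try that staining on existing sections first, as it may rescue the edge cells.

The nearly empty animals may reflect dilute virus sticking to plastic. Make fresh serial dilutions in low-binding tubes with 0.001% Pluronic F-68, and use one mixture per cohort. A little constitutive virus in another color distinguishes a failed injection from insufficient Cre. Also inject the reporter alone, because Cre-independent expression can crowd the center at high titer.

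If isolated cells remain faint, use a tTA/TRE amplification system such as Supernova, which is designed for sparse, bright labeling. If density remains unpredictable, MORF3 mice label a small, random fraction of Cre-positive cells and depend less on exact dilution.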